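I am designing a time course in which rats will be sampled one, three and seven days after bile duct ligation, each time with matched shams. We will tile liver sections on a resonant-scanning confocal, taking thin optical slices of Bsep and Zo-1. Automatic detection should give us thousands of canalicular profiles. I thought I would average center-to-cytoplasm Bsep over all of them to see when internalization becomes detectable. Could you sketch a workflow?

Change where you read the signal. Center/cytoplasm does detect internalization after ligation, but Bsep at the junctions over cytoplasm separates the groups more sharply. The center is perhaps ambiguous, looking dim whether it holds open lumen or microvilli without transporter.

1. Extract perpendicular profiles across straight, unbranched canaliculi, 8 µm long and 0.3 µm wide, at 0.1 µm per pixel.
2. Accept those whose Zo-1 trace has flat tails, peaks 0.8–2.5 µm apart and within 15% in height, and a valley under 20% of the smaller peak.
3. Give symmetry and valley depth equal weight in a ranking, and keep only the top 20–30 per image. Averaging everything that passes can make two shams look different.
4. Total the Bsep on both sides in 0.5 µm windows at the Zo-1 peaks (M), 0.5 µm windows just inside the cells (N) and 1 µm windows beyond those (F).

M/(N + F) drops with internalization, and on profiles selected this way it also outperforms variance. Average it per rat and compare each day with its own shams.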